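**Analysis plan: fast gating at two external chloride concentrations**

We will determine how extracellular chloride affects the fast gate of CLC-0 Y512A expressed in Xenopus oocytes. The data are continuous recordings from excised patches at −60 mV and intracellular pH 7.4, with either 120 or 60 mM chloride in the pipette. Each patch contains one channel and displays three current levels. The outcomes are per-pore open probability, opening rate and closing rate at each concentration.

Zero-current events in Y512A records are a mixture of fast-gate closures and frequent slow-gate closures, some of which last under 200 ms and merge into the fast distribution. Excluding only conspicuous gaps would therefore understate open probability and opening rate, and could make a chloride effect on inactivation look like one on fast gating.

1. **Filtering.** Each record will be inspected at about 5 Hz to expose slow closures. A separate copy at about 100 Hz will be idealized into three levels.
2. **Threshold.** The fast time constant τ₀ will be fitted to the initial linear part of the semilogarithmic cumulative zero-current dwell distribution. The cutoff will be 5τ₀, or 50 ms when τ₀ is 10 ms. It will be set separately for each concentration, because chloride affects fast gating.
3. **Exclusion.** Every longer zero-current event will be deleted, with its full duration and both adjoining transitions. The expected cost is about 4% of true fast zero-current time.
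4. **Estimation.** With Tᵢ denoting retained time at level i and Nᵢⱼ denoting transitions from i to j, we will calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁). A missed-event correction will apply if dwells approach the filter's dead time.
5. **Validation.** Occupancies should match (1−Po)², 2Po(1−Po) and Po², and τ₀ should approximate 1/(2α). A value of N₁₂/T₁ clearly above α will indicate residual inactivation.
6. **Sensitivity.** Since the threshold is conventional, we will report estimates for cutoffs from 4τ₀ to 10τ₀, alongside the fraction of time excluded.

Slow closures as brief as fast ones will survive any threshold, so records failing validation will be fitted with explicit inactivated states. Follow-up work will use the cleaner C212S background. Evidence for its advantage comes from limited recording at one voltage, so we will inspect its dwell distributions for a slow tail too.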